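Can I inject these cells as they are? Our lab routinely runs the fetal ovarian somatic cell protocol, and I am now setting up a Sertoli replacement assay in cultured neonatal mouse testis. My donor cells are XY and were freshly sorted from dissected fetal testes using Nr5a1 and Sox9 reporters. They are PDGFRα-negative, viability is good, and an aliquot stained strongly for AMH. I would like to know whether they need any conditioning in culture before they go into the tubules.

Yes, go ahead and inject them fresh.

Extra treatment is needed when you derive donor cells from embryonic stem cells with that ovarian protocol. Even XY lines then come out with high Foxl2 and little Amh. To get Sertoli-like cells by about day 8, you would include 20 μM of the WNT inhibitor IWR1 from day 4, while retaining 20 ng/mL BMP4 and 2 ng/mL FGF9.

Your donors came out of fetal testes. They acquired their Sertoli identity in the embryo and never passed through the ovarian induction media, and the AMH staining agrees with that. There is no ovarian fate to redirect, and extra days in culture could cost you cells and alter their properties.

Keep the suspension cold, inject it promptly into the neonatal tubules, and selectively ablate the host Sertoli cells as planned. Include ablated tissue without donor cells to check how complete the ablation is. After five to seven weeks of culture, look for spermatids specifically within tubules lined by your donor cells.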